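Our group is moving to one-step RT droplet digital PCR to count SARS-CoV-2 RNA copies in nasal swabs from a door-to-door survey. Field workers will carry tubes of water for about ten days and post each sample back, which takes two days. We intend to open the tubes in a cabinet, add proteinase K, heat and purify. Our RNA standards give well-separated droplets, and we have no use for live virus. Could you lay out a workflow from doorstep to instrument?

The most important change is to send your field workers out with the proteinase K already in the water. Digital PCR counts only targets that survive, and nasal RNases would otherwise have two days to destroy them. Enzyme present from the start preserves the RNA, probably by digesting those RNases, and lets you heat samples before opening them. It also keeps surprisingly well when dilute and unbuffered.

1. Combine 980 µL of nuclease-free water with 20 µL of 20 mg/mL proteinase K per tube. Add nothing else, and do not substitute Hanks-based medium. Store at room temperature or 4°C, and replace after about two weeks.
2. Immerse the swab at the doorstep, cap it, and process within three days.
3. Warm the unopened tube to 37°C for 30 minutes, followed by 75°C for 30 minutes. Handle it as infectious until you have validated inactivation with that tube and heater.
4. Purify the RNA for best sensitivity, then run your droplet assay.

These storage times have only modest support, do not cover hot mailboxes or postal delays, and come with no measured sensitivity advantage over adding enzyme on arrival. Complete the following before launch.

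5. Let field-carried and freshly diluted enzyme digest BSA for an hour, and look for loss of the 66 kDa band on a protein gel. Include dilutions of both to expose partial weakening.
6. Spike fresh and aged tubes with intact virus at two concentrations, one close to your detection limit. Prepare them with and without pooled nasal fluid, because clean standards lack the RNases that matter. Hold for zero, one and three days at the worst expected postal temperature, and extract beside a matched reference in commercial RNA stabilizer. Divide reference copies by test copies to obtain fold loss.
7. Confirm performance with paired patient swabs before reporting counts.

Collect a separate swab if anyone later wants antigen testing or culture.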